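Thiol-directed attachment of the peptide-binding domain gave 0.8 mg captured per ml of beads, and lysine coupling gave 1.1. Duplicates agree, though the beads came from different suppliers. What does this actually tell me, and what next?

It tells you that both methods give working resin, but not which chemistry is better. The beads changed along with the chemistry, and differences in pore size or activation could easily explain a gap of 0.3 mg/ml. Agreeing duplicates show repeatability but can't separate those effects.

The most useful missing number is how much domain is on each resin. Measure it by BCA on the beads against blank beads, or from input minus unbound protein (desalt first if you used NHS chemistry, since released NHS absorbs at 280 nm). Then calculate moles captured per mole of domain:

- If the thiol resin has less domain but equal or better activity, improve its loading. Reduce the cysteine, desalt, and couple immediately with EDTA present, at pH 8.5 for iodoacetyl or about 7 for maleimide.
- If both have plenty of domain but low activity, suspect crowding or poor access, and try a lower density, a spacer or larger pores.
- If both are near one to one, orientation isn't limiting, so couple more domain.

For a fair comparison, repeat both chemistries on the same base bead at two or three loadings, with saturating target and quenched blank beads. If 1.1 mg/ml already meets your needs and the eluate is clean, simply use the lysine resin and move on.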